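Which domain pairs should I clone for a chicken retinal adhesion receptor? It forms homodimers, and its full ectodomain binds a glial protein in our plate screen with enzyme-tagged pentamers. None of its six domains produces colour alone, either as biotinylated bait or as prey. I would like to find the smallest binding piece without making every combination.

Colour appears only when prey stays attached through washing, and fragments of a dimer can fail that test despite containing the site. Before cloning pairs, run all six existing baits by surface plasmon resonance. Load a streptavidin chip with molar equivalents of each, including full ectodomain and tag-only controls. Flow freshly gel-filtered glial protein, ideally monomeric, from a tenth to ten times the intact KD. A single domain that binds specifically, saturates and roughly matches that KD is your piece. Recovery is thinly documented, so if none binds, check folding and oligomeric state before trying neighbours together.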